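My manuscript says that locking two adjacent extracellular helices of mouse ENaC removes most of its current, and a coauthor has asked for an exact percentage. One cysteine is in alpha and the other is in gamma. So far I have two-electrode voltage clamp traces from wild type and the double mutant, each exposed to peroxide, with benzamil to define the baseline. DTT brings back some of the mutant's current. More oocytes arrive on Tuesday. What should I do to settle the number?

Hold off on "most" until you have seen each cysteine alone. An unpaired thiol can make the channel lose substantial current in peroxide, and DTT may not restore it. Your incomplete recovery would fit that. Dividing by wild type leaves any such loss inside your percentage.

On Tuesday, inject wild type, the alpha mutant, the gamma mutant and the double mutant, and give every treatment to each group.

First, check for preformed bonds with two to five minutes of 10 mM DTT. If only the double mutant responds, reduce and wash it before later oxidations, treating the controls alike.

Second, do the experiment most likely to give a clean number. On untreated cells, beginning with wild type, run in 1 µM copper sulfate for about 40 seconds. This can join the pair while leaving the controls uninhibited. Wash, then add 10 mM DTT for a minute. You want a drop exclusive to the double mutant that persists until DTT arrives.

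Third, on separate cells, use 0.045% peroxide for three minutes, wash for one and reduce for two. Watch the singles closely, since DTT-resistant loss beyond wild type's exposes a side reaction.

For each reagent, express benzamil-sensitive current as an after/before ratio, R. Assuming the cysteines act independently, calculate:

R_expected = R_alpha × R_gamma / R_wildtype

Inhibition from linking = 1 − R_double / R_expected

Publish the value from the reagent with the quietest controls, which can still be peroxide if both singles resemble wild type. A large correction needs confirmation with the second reagent, because side oxidation and linking draw on the same thiols.

Support for these copper conditions is limited to one pair, so your own controls must justify them. Describe the percentage as whole-cell inhibition, as the value per channel depends on how many were linked before and after. Also write "link" for the copper product. DTT binds copper, so reversal cannot tell a metal bridge from a disulfide.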